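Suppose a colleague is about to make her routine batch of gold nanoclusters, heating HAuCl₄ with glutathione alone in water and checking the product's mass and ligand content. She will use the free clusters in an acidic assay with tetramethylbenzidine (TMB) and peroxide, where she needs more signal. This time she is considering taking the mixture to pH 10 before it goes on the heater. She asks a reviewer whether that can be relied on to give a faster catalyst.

The signal in her assay builds as the clusters catalyse TMB oxidation, and their speed depends strongly on the pH at which they formed. Her routine mixture grows at about pH 2, which forfeits most of the available activity. Her quality checks miss this because mass and ligand content come out much the same either way.

The answer is yes. For gold-glutathione clusters read with TMB, growth at pH 10 gives roughly a 30-fold increase in rate. The explanation remains open, but she has exactly the ligand and substrate for which the benefit is known.

Per millilitre, she should use 100 µL of 20 mM HAuCl₄, 736 µL of water, 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH. After 24 hours at 70 °C and 500 rpm, she can purify the product as she normally does.

A neutral readout would cost her activity with either preparation. She should add the base to the synthesis and leave her acidic assay buffer as it is.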